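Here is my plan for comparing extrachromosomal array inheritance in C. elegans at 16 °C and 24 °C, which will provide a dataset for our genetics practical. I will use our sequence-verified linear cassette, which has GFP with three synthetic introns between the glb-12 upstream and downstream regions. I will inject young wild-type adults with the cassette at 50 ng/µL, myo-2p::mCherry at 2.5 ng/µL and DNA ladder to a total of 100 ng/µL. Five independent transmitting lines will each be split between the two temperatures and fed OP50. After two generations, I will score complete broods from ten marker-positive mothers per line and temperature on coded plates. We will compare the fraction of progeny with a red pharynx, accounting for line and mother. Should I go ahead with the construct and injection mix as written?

What sets the fraction of red progeny? It reflects how often the array passes through the germline, whether carriers survive to scoring, and whether they express the marker. I would change the mix only if it seemed likely to distort one of these badly.

Could extra copies of the cassette harm carriers? It encodes GFP rather than GLB-12, so it will not overproduce the globin. Many copies of the flanking regions might titrate regulators or provoke silencing of the native gene, but nothing stated points to that, and 50 ng/µL is a moderate dose. Selecting transmitting lines also removes severely harmful arrays, while reduced fertility alone would shrink broods without necessarily changing the fraction.

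Might the marker mislead me? A high dose of myo-2p::mCherry can be toxic, but 2.5 ng/µL is low and should still be readily visible. Repetitive arrays are silenced strongly in the germline, with some temperature dependence, whereas you are scoring a strong somatic promoter as present or absent. Mosaic loss will hide a few carriers, but a partly red pharynx still counts. GFP brightness does not enter the measurement.

Will the mix form heritable arrays? Linear DNA joins efficiently, and the ladder brings the total to an adequate concentration. Arrays will differ in size and stability, but splitting each line compares the same array at both temperatures.

Could temperature bias the counts another way? Broods will develop faster and may be smaller at 24 °C, but scoring complete broods removes bias from sampling different maternal ages. Coded plates and accounting for line and mother cover scorer bias and clustering.

Would I go ahead? Yes, exactly as written. I am fairly confident that you will obtain scorable lines and a useful teaching dataset, with differences among lines that may well exceed the temperature effect.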